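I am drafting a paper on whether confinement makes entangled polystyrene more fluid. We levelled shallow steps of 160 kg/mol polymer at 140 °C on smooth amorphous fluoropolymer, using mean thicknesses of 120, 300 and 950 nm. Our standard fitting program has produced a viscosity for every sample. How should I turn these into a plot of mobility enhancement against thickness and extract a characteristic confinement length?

These viscosities come from broadening rates, which combine shear within the film and sliding beneath it. Slow levelling reduces slip, but above roughly 100 kg/mol this system's slip length b remains near 300–350 nm. Monomer size times monomers between entanglements sets the scale; only short chains give tens of nanometres. A no-slip program therefore invents an enhancement of 1 + 3b/h₀ at mean thickness h₀, here about nine, four and two. Before extracting any confinement length, obtain viscosities from co-annealed matching films on bare silicon, fix them, and fit b. If one viscosity and one b describe every thickness, no confinement effect is needed.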